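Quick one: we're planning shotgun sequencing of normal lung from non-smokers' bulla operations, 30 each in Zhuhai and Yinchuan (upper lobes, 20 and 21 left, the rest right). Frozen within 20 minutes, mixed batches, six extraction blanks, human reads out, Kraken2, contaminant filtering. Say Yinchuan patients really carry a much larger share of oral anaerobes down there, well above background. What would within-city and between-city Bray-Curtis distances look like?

You should see larger distances between cities than within them, on average. Bray-Curtis is driven mainly by abundant taxa, so a much larger share of organisms such as Prevotella, Veillonella and Fusobacterium in Yinchuan, well above background, is just the kind of difference it picks up.

I did wonder about sampling site, since the surgery decides which piece of lung you get. To create or hide a city difference, though, site would have to affect composition strongly and also be unevenly distributed between the cities. Yours are all upper lobes, split 20 left to 10 right in one group and 21 to 9 in the other. That is an imbalance of one patient in 30. Even if the right side carried 20 percentage points more oral anaerobes through aspiration, it would shift the difference between city means by less than one point. Any side effect would add a little scatter to both groups, and it wouldn't change the comparison.

So expect the Zhuhai-Yinchuan distances to be shifted upwards relative to the pooled within-city distances. The distributions will overlap, and within-city values may be fairly high, because people's lung communities vary a lot. Which city is tighter depends on how consistent the enrichment is: Yinchuan will cluster closely if most patients share the same anaerobes, and spread out if the amounts or species vary. On a PCoA plot, you should get two displaced clouds, probably with some overlap, with oral anaerobe abundance rising towards the Yinchuan side.

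Test that with PERMANOVA, since pairwise distances aren't independent observations, and report the dispersions alongside it. You should find a clear city effect, even if differences between individuals still account for most of the variation.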